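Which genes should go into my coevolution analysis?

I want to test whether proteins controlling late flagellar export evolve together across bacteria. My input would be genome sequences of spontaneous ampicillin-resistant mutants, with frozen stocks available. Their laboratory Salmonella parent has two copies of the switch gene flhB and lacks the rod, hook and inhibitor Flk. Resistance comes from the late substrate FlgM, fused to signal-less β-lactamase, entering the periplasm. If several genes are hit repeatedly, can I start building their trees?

First thaw the isolates, delete fliP to disable flagellar export, and test resistance again. In this Salmonella selection, secY mutants arise alongside flagellar ones, in all likelihood by sending the reporter through the general Sec pathway. Repeated hits could therefore put a nonflagellar gene in your analysis.

Exclude isolates that remain resistant, and map the responsible mutations in the rest. Retain hits in the pore genes fliP, fliQ and fliR, since those mutants are flagellar and need the ruler FliK even without a hook. Build your trees from this filtered set.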